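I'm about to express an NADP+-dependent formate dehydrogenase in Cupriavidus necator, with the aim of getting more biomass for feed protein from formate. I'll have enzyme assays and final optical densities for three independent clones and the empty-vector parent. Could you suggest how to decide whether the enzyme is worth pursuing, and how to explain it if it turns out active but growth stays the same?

Before rejecting it, grow replicates of every strain with 10 mg/L butylated hydroxytoluene (BHT), diluted from a 10 g/L acetone stock, and with matched acetone only. In one evolved Yarrowia lipolytica lineage on formate, such an enzyme looks useless until oxidative stress is eased, whereupon final density about doubles. That isn't established for Cupriavidus, but it is cheap to check. Look for clones beating the parent in BHT, with the clone-to-parent ratio climbing beyond replicate variation.

The explanation is unsettled. The engineered yeast has more reactive oxygen species (ROS) than its parent on glycerol plus formate. Extra NADPH might promote electron leakage or repress antioxidant defenses. Alternatively, the rise could be incidental, with formate stress and NADPH supply limiting growth separately. Labs also report opposite effects of NADPH on ROS, so measure yours in both media (20 µM dichlorofluorescin diacetate, 30 minutes, 485/535 nm, per optical density).

Staining won't resolve the mechanism, and either explanation calls for the same experiment. If your clones win only when protected, keep the enzyme, try overexpressing superoxide dismutase or glutathione reductase, and remeasure ROS.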